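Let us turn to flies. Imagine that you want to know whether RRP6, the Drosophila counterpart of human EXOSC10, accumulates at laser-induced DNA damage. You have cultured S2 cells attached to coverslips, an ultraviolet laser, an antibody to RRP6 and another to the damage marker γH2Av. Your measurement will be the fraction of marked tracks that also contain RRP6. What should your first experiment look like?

Ordinarily you would irradiate, stain and take a missing stripe to mean no recruitment. The weakness is that a recruited protein can be hard to see. In human HeLa cells, EXOSC10 crowds into nucleoli and its stripes show up poorly. Give those cells 40 nM actinomycin D for an hour first, and it spreads into the nucleoplasm and forms bolder stripes. Why so little drug? That dose hits RNA polymerase I preferentially, and inhibiting polymerase II weakens EXOSC10 recruitment.

Whether this helps in fly cells is an open question, so make it your first experiment. Give one coverslip vehicle and another the HeLa treatment as a starting guess. Irradiate, wait thirty minutes, fix and stain both proteins. Use the same microscope settings, and look at unirradiated neighbours too. Is RRP6 nucleolar? Does it move?

If vehicle gives you good stripes, leave the drug in the freezer. If you need it to see them, and γH2Av is no brighter, give it to every group you compare and describe your result as recruitment in pretreated cells.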